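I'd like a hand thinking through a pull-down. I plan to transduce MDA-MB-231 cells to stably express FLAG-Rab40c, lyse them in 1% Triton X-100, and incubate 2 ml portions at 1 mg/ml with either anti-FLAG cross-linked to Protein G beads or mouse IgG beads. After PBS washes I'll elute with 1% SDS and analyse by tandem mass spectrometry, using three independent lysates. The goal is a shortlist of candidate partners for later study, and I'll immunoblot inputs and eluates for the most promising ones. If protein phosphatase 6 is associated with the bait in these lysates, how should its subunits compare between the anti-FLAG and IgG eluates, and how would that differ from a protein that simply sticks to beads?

I start with what differs between the two pull-downs. The lysate and bead matrix are the same, but only anti-FLAG should capture Rab40c and whatever it carries. Protein phosphatase 6 comprises the catalytic subunit PPP6C, a regulatory subunit (PPP6R1, 2 or 3) and an ankyrin repeat subunit such as ANKRD28, so I'd look for several of these moving together.

I wonder whether Triton and washing could strip the complex away. A weak interaction might be lost, but non-ionic detergent and PBS are mild, and an association already surviving in the lysate has a good chance of lasting through brief washes.

I also notice that IgG beads won't reveal proteins recognised by the anti-FLAG antibody itself, such as the familiar contaminant PRMT5. To mislead me here, the antibody would have to capture the phosphatase independently of Rab40c, and I have no particular reason to expect that. It is acceptable uncertainty for a shortlist, and anti-FLAG pull-downs from parental cells would settle it during follow-up.

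If the phosphatase is associated, I expect PPP6C and its accompanying subunits to be clearly enriched with Rab40c in the anti-FLAG eluates across all three lysates, and absent or much weaker with IgG. Not every alternative subunit need appear. A protein that simply sticks to beads should give similar intensities in both eluates, with a ratio near one, however abundant it is. Immunoblots should show the same contrast from equal inputs. That would make the phosphatase a good candidate partner, without establishing direct binding.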